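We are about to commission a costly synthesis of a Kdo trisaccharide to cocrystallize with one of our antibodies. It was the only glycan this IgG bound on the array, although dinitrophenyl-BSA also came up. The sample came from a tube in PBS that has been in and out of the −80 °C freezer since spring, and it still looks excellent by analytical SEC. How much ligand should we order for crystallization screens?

Hold the order until you have reproduced the hit with fresh antibody. Those two spots are both known to attract IgG damaged by freezing in plain buffer, and such damage can leave SEC looking excellent. You could be buying a ligand that the intact antibody never binds.

Express a new batch, keep its acid elution short, and polish it by preparative SEC. Measure its concentration and keep some unfrozen. Give the remainder one part 1 M trehalose to four parts antibody, for 0.2 M, before freezing it in one-use tubes. BSA at 1% also protects, but would contaminate your crystallization stock. Do not expect either to rescue the old tube.

On one slide, compare the old stock, the unfrozen batch and a protected aliquot at equal IgG concentrations. Add a protein-specific control antibody handled like the protected aliquot. Use the dinitrophenyl spot as your warning of damage.

If only the old stock binds, cancel the synthesis. If fresh antibody binds Kdo while the warning spot and control stay dark, look for support from related glycans and confirm with an independent binding assay. Its affinity estimate can then guide the quantity you order.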